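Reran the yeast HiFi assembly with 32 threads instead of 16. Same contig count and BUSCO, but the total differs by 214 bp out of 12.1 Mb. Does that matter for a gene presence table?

No, that shouldn't matter, and you can use either assembly. The difference is less than 0.002% of the genome, and the matching contig count and BUSCO results are what you'd expect from equivalent runs. Changing the thread count can alter the order in which an assembler processes reads and breaks ties, which can shift a contig end or a repeat length slightly. In yeast, the likely places are telomeres, the rDNA array or the point where the circular mitochondrial genome was opened.

BUSCO only covers conserved genes, so if you'd like direct confirmation for the rest, it takes a few minutes:

1. Run your gene presence search on both assemblies with identical settings and compare the lists. About 90% identity over 80% of the gene length is a reasonable starting point within a species. If the lists match, you're done.

2. If a call differs, compare the assemblies with MUMmer's dnadiff and see whether the change overlaps that gene. A gene at a contig end or one containing tandem repeats, such as a FLO gene, could slip across a length cutoff.

3. Settle any disagreement by mapping the HiFi reads to a reference containing the gene, using minimap2 with the map-hifi preset. Normal depth across it, with reads extending into unique flanking sequence, supports presence.

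The read check is also worthwhile for any absence that your conclusions depend on, because a gene can be missed in both runs. Subtelomeric families such as PAU, COS and MAL deserve the most care, since similar copies are easily confused, and it's often fairer to report them by family. Search the assembly itself as well as the predicted proteins, so that a missed annotation doesn't become a gene loss.

There's no need for a third run. Keep whichever assembly you've already started analysing, record the assembler version and full command with its thread count, and build the table from that file.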